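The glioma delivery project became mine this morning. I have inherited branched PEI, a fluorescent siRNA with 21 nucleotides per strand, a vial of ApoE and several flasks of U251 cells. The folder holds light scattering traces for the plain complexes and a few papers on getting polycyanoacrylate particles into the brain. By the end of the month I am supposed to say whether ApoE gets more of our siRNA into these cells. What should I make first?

I should add ApoE directly to the complexes and omit the polysorbate 80 used in those papers. Their particles are solid, whereas mine are held together by charge, and the surfactant can wipe out their uptake. They may come apart in medium, though that is unproven. I would miss the failure at the bench, because size and zeta potential can look fine while protein binding actually rises. Nor can I count on using less surfactant, which can destabilize PEI complexes.

For one well at N/P 7, I need 50 pmol × 42 nucleotides × 7 × 43 g/mol, or about 0.63 µg PEI. I'll give polymer and RNA half an hour in 10 mM HEPES, pH 7.2, then an hour at room temperature with 12.5 µg/mL ApoE. After 24 hours on cells without serum, I'll quench with trypan blue and run cytometry against free siRNA and volume-matched plain complexes.

I expect only a slight gain, possibly without useful knockdown, so I'll measure silencing too. If it disappoints, a more hydrophobic polymer is my next candidate.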